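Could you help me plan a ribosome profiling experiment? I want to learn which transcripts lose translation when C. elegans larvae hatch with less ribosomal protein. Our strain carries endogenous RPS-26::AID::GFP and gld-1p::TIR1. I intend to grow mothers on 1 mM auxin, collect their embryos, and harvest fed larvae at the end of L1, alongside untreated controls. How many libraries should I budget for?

Switch to sun-1p::TIR1 before budgeting libraries. With gld-1p, hatchling RPS-26 can stay normal even at 1 mM, so you could be sequencing two undepleted groups. The sun-1p driver acts in the germline and early embryo. Give homozygous mothers 250 µM auxin (IAA) for 24 hours from L4 at 25°C. Evidence for this choice is limited, so confirm that background-subtracted GFP per body area at hatching falls 10-15% below controls. Harvest within about six hours of hatching, since protein and growth largely recover during L1. Then size the experiment from pilot variability.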